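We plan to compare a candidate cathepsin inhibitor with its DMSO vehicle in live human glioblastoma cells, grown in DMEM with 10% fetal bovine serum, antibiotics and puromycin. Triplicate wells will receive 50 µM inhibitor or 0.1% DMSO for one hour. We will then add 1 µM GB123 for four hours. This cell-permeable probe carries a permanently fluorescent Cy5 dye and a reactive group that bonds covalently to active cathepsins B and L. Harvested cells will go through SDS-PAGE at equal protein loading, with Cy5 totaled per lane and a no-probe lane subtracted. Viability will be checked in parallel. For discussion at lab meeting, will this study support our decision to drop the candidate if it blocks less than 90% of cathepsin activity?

A 90% cutoff leaves little room for signal that comes from anything other than cathepsins. GB123 reports activity when we look at the enzyme bands, but totaling a lane assumes that everything fluorescent is labeled enzyme. Its Cy5 glows wherever it ends up, and the no-probe lane removes only autofluorescence and scanner background. Free probe should run near the dye front, where it could still be counted.

The serum is more troubling. At 10%, it supplies roughly 30 to 40 µM albumin, which binds hydrophobic dyes and carries a free cysteine. Our 1 µM electrophilic probe will spend four hours with it. Even a slow side reaction could label albumin that sticks to cells or is endocytosed, giving a band near 66 kDa that the candidate would not suppress. If vehicle lanes contain 85 units of cathepsin signal and 15 of background, true inhibition of 95% leaves about 19 units and reads as 81%. Background above a tenth of the total would fail even a perfect inhibitor.

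Timing could push us the same way. If the candidate is reversible, the covalent probe can capture enzyme whenever it dissociates, so four hours of labeling may understate inhibition. A large excess of inhibitor helps, but its lysosomal concentration and mechanism are not given. Toxicity and puromycin worry us less, since viability is measured, loading is matched and both arms share the medium.

As planned, the study would not justify dropping the candidate, although a reading above 90% would be encouraging. We are confident about the direction of the background bias, though unsure of its size. We should quantify only the cathepsin bands at roughly 25 to 35 kDa, defining complete inhibition with wells pretreated with a saturating, permeable blocker such as E-64d. Unless the candidate is known to be irreversible, we should also include a short probe pulse with inhibitor still present. A shortfall that persists under those conditions would be fair grounds for dropping it.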